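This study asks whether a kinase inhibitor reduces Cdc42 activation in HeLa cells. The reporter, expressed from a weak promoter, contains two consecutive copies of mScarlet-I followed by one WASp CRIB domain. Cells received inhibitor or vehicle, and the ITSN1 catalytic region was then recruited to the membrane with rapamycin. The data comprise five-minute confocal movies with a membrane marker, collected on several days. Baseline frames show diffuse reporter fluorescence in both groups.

The repeated unit in this reporter is the monomeric fluorescent protein, which adds brightness without adding Cdc42-binding sites. Membrane localization before stimulation is a concern when two WASp CRIB domains are directly adjacent. With one CRIB per molecule and a diffuse baseline, the standard before-and-after analysis applies.

We will select dim cells within one brightness range for both groups, blind to treatment. Cells whose membrane marker shows substantial shape change or focus drift will be excluded.

For each cell, we will average background-corrected cytosolic intensity over the baseline frames and over the final 30 seconds. The primary outcome will be 100 × (1 − after/before). A single domain typically loses only around 15% from the cytosol, so modest control responses are expected. An accompanying increase in the membrane-to-cytosol ratio will confirm relocation.

We will average cells within each condition and day, then report the paired inhibitor-minus-vehicle difference with its 95% confidence interval. Given comparable ITSN1 recruitment, smaller depletion will be interpreted as reduced Cdc42 activation.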